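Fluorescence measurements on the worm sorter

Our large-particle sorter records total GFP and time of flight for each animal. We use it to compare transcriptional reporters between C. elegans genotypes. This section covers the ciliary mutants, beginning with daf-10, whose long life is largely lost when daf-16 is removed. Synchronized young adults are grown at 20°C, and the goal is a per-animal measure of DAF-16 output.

Most people would begin by crossing in sod-3::GFP and looking for brighter worms. That suits daf-2 mutants, but young daf-10 adults leave sod-3 and mtl-1 essentially uninduced. Their resemblance to daf-2 lies chiefly in genes that DAF-16 turns down, so the informative animals may be dimmer.

1. Choose reporters for at least two repressed targets, such as dod-24 and T24B8.5. Their transcripts typically fall to between a quarter and a half of normal, and agreement between reporters guards against a quirk of one promoter.

2. Cover the opposite direction with sodh-1, a tentative induced marker, and sod-3. Include a daf-2 strain to demonstrate that you can detect induction.

3. Cross the same integrated transgene into every background, and match age and bacterial lawns. Copy number affects brightness, and many of these promoters respond to pathogens.

4. Set the gain so that a fivefold loss would remain above background, and gate adults by size. A GFP threshold could discard the very animals you need.

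5. Divide GFP by time of flight and subtract the equivalent value for nontransgenic worms. Calculate log2(mutant/wild type) for at least three independent cultures, summarizing induced and repressed reporters separately. Consistent dimming is compatible with DAF-16 activation even when sod-3 stays level.

6. Confirm the endogenous transcripts by qRT-PCR. The evidence is RNA-based and mostly limited to one allele at one age, and stable GFP can conceal a decline. Repeat this check for every new ciliary mutant.

7. Repeat the comparison in daf-16 and daf-12 nulls, using each single null as its double mutant's baseline. Retain dod-24 despite its need for DAF-12, because these crosses resolve its regulation. Assign a change to DAF-16 only if it diminishes without daf-16, with a significant two-way ANOVA interaction on ΔCt.

8. Assay lifespan in the doubles, since fluorescence cannot show which factor the phenotype requires.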